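Some cells covering a larval zebrafish's ventricle glow faintly with a heart-muscle reporter, for reasons still unknown. Sorting them out as contaminants leaves a sample of the heart's covering that underrepresents the ventricle.

In genome analysis, a filter on read depth can throw away a genuine large deletion while smaller ones pass. The patient then seems to have one faulty gene copy instead of two. Both filters err consistently against one class, so repetition reproduces the error.

**Exercise**

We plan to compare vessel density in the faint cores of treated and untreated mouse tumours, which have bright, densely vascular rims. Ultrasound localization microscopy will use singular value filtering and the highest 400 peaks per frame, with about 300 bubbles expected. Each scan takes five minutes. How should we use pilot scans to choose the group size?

**Solution**

The pilot's mean and variance will inherit any selective loss. The 400-peak limit acts as the sorting gate or depth filter, with core bubbles as the excluded class. If both groups are pushed toward zero, a treatment effect could be hidden at any sample size.

This is only suspected in tumours. In the eye, however, a cap exceeding the expected bubble count can erase a faint bed, probably because clutter and noise compete for places. So reprocess the pilot uncapped, otherwise unchanged, before calling any core unperfused. Look for connected vessels above the background in a truly avascular region, which cannot be the core itself.

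False localizations make those maps unfit for a power calculation. Suppress residual clutter, subtract the avascular region's intensity standard deviation, and localize again without a binding cap. Calculate the group size from these densities.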